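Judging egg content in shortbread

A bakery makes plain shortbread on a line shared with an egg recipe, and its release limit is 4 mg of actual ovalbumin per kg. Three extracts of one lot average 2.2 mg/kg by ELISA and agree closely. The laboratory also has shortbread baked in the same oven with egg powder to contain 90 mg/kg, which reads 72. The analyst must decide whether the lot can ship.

Recovery from baked food can fall as concentration falls, even when replicates agree. For egg, about 80% at high levels may become roughly 40% at a few mg/kg, though evidence is limited and your own product needs checking. Dividing by 0.8 could therefore report half the true content. This lot fails if recovery is below 2.2/4, or 55%, so hold it. Bake references containing 0, 2, 4, 8 and 20 mg/kg of finished shortbread, extract them alongside the sample, and interpolate its content between the two whose readings bracket it.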